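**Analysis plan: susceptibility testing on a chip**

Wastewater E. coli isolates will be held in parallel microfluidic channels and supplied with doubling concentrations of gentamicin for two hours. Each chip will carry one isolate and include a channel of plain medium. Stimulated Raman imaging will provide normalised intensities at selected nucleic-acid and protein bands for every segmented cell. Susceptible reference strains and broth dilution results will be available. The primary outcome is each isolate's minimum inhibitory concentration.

We will classify individual cells and determine each channel's status by majority. Inputs will be cell intensities minus the chip's untreated mean. A Gaussian-kernel support vector machine will learn from untreated and inhibited susceptible references, and the dose where most cells become affected will define the outcome.

Near that dose, opposing shifts can coexist with unchanged cells, erasing the signal in channel averages and defeating linear separation. Either would tend to overestimate the concentration. Because transfer to this instrument is unproven, we will check voting and averaging against broth dilution on held-out days.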